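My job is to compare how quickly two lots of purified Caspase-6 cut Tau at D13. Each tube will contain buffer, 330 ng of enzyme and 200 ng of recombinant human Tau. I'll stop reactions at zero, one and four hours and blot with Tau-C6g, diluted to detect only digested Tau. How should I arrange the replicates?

Antibody signal will stand for cleavage, and replicates won't help if it comes from something else. That is the trouble in paraffin sections of mouse brain, where Tau-C6g labels an unknown target even when its epitope is absent.

That error needs tissue to supply the other target, however. My tubes hold only Tau and enzyme, and cleaved recombinant Tau is something this antibody does detect on blots. I can take the band at face value.

I'll set up three independent digestion series per lot, on separate days, and put both lots on each day's gel. Keeping exposures below saturation, I'll compare the lots at each time point within a blot, with each day counting as one replicate.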